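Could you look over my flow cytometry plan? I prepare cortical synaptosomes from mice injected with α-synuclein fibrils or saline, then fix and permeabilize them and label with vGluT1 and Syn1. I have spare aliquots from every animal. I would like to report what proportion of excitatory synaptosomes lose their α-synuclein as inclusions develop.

Add a tube stained with a C-terminal antibody, such as Syn9027 against residues 130–140. Syn1 recognizes residues 91–99, beside the fibril core, so a synaptosome holding aggregated protein may land in your negative gate. A cytometer depends on epitope access just as a microscope does.

Stain matched aliquots with vGluT1 plus one α-synuclein antibody each, and confirm pathology with pSer129 in a third. Select synaptosomes without using the α-synuclein channel. Set each antibody's gate on its own negative control, ideally knockout material, and keep it fixed. Both should label similar fractions in saline mice.

Obtain each mouse's positive fraction and mean background-subtracted fluorescence across all vGluT1 events. For each antibody, calculate percent loss as 100 × (1 − fibril mean / saline mean).

Put those two intensity estimates first, because modest dimming can carry many events across a gate, and test other gate positions. A fall in both tubes supports depletion. Extra negatives with Syn1 alone may reflect masking or differing affinity, so do not report them as empty.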